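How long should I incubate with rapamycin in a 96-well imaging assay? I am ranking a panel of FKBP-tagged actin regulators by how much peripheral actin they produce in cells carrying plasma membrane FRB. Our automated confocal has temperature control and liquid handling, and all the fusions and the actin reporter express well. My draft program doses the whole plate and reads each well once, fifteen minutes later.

No single incubation will make that ranking fair. Freely diffusing proteins arrive in minutes, whereas actin-bound ones such as full-length DAAM1 may barely arrive in an hour and will score as inactive.

First run the panel with differently colored free FKBP in every well. Flag fusions that stay put while this reference relocates. They need releasing from actin before you can judge them.

Program a baseline read, then dispense rapamycin (1 µM final) and latrunculin A (500 nM final). Revisit each well at least once a minute for about 15–20 minutes. On seeing actin nodes and membrane-localized fusion, trigger three warm washes containing 1 µM rapamycin alone, completed in about three minutes. Read immediately and repeatedly. Work in small batches, or the first few minutes of regrowth will pass while the instrument is elsewhere.

Give each construct matched wells without rapamycin, and rank only constructs that had the same treatment, since recovering and undisturbed cells differ. These settings rest on a single formin, so verify recruitment for every fusion. Proteins tethered to something besides actin probably will not benefit.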